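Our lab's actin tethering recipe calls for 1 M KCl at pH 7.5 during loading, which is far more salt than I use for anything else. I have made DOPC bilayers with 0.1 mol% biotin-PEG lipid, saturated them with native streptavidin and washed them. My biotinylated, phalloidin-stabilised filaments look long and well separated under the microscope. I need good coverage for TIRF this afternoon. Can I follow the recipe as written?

Nearly everyone would try the recipe as written first, and here that is right. High salt causes trouble when the linker is positively charged avidin, because it screens the attraction that brings negative actin within reach. You have native streptavidin, which has a pI near 5 and is itself negative at your pH. Salt reduces its repulsion of actin, so 0.5–1 M KCl is an appropriate range.

Go ahead and cut a pipette tip, bring the chamber to roughly 10–100 nM actin, and leave it for ten minutes. Top up in the same way until the surface stops filling, which should take two to five additions altogether. Rinse with five to ten chamber volumes, still at 1 M.

Look for lines that stay put in TIRF, and examine dots in widefield for waving tails. Run the normal control with unbiotinylated filaments, because a full surface cannot tell you whether biotin is responsible. Once you have confirmed that the layer holds in imaging buffer, start recording.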